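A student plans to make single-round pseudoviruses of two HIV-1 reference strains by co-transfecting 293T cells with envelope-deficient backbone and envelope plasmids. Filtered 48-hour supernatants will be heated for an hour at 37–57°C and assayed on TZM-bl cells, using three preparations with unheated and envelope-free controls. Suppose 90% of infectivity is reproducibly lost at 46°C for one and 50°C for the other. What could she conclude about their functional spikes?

She could conclude that the functional spikes of the second strain are more heat-stable than those of the first under these conditions. The temperature that removes 90% of infectivity in an hour, often called T90, is about 4°C higher.

The two pseudoviruses share a backbone, producer cells and assay, so their cores and enzymes are the same and the envelope is what differs. Heat damage to those shared components would not by itself create a gap between strains. Expressing each curve relative to its own unheated sample, within the assay's linear range, allows for differences in starting titre. The envelope-free control establishes the background, and agreement across three preparations argues against a quirk of one transfection.

One might wonder about uncleaved gp160, which can be plentiful when envelope is expressed from a separate plasmid and may differ between strains. To distort the comparison, it would have to contribute to the signal or change how quickly the working spikes are inactivated. Uncleaved gp160 cannot drive fusion, so entry into TZM-bl cells depends on cleaved, functional trimers. Inactive envelope may lower the starting infectivity, but it is present in heated and unheated samples alike, and normalisation removes that effect. Nor is there good reason to expect it to shield neighbouring trimers from heat, especially as it is a tiny amount of protein beside the serum in ordinary culture medium. It would matter in a bulk measurement such as an envelope ELISA or gel, which detects functional and non-functional forms together, but it does not undermine this infectivity comparison.

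She should report T90 values of 46°C and 50°C, with the variation among preparations and the one-hour exposure stated. These describe the loss of entry function, and they show that the second strain's spikes keep working at higher temperatures.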